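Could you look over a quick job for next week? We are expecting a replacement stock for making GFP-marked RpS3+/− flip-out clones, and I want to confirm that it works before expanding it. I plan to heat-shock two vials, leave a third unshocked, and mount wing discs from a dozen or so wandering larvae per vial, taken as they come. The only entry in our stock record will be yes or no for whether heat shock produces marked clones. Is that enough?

Yes, that is enough. Extra sorting matters when you compare how much of the pouch Minute cells occupy. They cover less in males than in females, so groups with different sex ratios can look rescued or enhanced. Your record asks only whether marked clones appear. A small patch answers that as well as a large one, so you can take the larvae as they come.

1. Set up the cross according to the stock notes, and check which offspring should inherit all the components for clone induction. Use any balancer markers to identify them, since an animal missing a component cannot test the system.

2. Give the two test vials your standard heat shock. Keep the third at the normal rearing temperature throughout, so that it shows how much labelling arises without induction.

3. Return the shocked vials to the incubator and wait your usual interval, giving marked cells time to make GFP and divide into recognisable patches.

4. Dissect the wandering larvae, with one tube for each vial. Fix the discs, add a nuclear stain and mount them as usual.

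5. Examine all three sets with the same microscope settings. Focus through the epithelium and look for GFP in intact cells, so that you do not mistake bright debris for a clone. Save a few representative images with the stock record.

6. If the shocked discs are blank, check the cross and the water bath and repeat before discarding the line. If the unshocked discs are widely labelled too, check the rearing temperature and look into leaky recombination.

You need no area measurements or death stain for this purpose. If clear clones appear after heat shock and are absent or rare without it, write yes in the record and expand the stock.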